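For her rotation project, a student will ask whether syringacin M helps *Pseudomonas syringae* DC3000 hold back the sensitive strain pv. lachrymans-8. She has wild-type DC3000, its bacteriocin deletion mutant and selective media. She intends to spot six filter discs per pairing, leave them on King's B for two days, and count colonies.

**1. What should she change, and why?**

She should add drying and regrowth, because this pair shows no bacteriocin-dependent suppression on undried discs. After growing each 1:1 mixture for 16 hours at 28°C, she should lift the discs into a sealed container over saturated MgCl₂ for four hours at room temperature. They then go onto fresh plates until hour 48, as do undried controls.

**2. Which comparison answers her question?**

She needs lachrymans-8 counts beside wild type versus beside the mutant, within each treatment, with both DC3000 strains recovering similarly. Simply comparing dried with undried discs would confuse deaths from drying with bacteriocin action.

**3. Why does the treatment work, and does the explanation affect her procedure?**

Release is the likeliest explanation. Drying does free tagged syringacin M expressed from a plasmid, probably from dying cells. However, the treatment might mainly concentrate the protein or leave the target more vulnerable. Drying the mixed culture covers all three possibilities, so she should dry and regrow the strains together.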